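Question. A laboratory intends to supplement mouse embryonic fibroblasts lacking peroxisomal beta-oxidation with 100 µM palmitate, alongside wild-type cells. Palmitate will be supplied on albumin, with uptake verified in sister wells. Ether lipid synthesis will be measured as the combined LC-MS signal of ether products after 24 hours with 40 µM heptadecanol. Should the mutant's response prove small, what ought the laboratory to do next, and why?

Model answer. Most people would first blame delivery of a poorly soluble fatty acid, but the uptake measurement already covers that.

The readout, however, treats a family of molecules as a single substance. If just a fraction of the starting signal responds, the proportional change in the whole is only that fraction of the real effect. Thus a change in the few protein complexes bound to the kinase Akt is invisible when all the complexes are isolated together, and emerges when the Akt-bound ones are examined alone.

Here the responsive fraction may be ether phosphatidylethanolamine (PE), with ether phosphatidylcholine (PC) supplying the indifferent remainder. The laboratory would then mistake substantial recovery of one class for a marginal effect on both.

The grounds for suspecting this come from HeLa cells, where palmitate rescues ether PE synthesis almost entirely in beta-oxidation mutants, yet leaves their ether PC unaltered and markedly reduces its labeling in wild type. Mouse cells may differ, so both classes need checking before the treatment is changed.

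The laboratory should extract PE(O-39:7) and PC(O-37:4) as separate signals and verify that they are plentiful and accumulate during labeling. Each should be normalized to its own class standard and to protein, with the heptadecanol-free background subtracted. Similar small increases in both would rule out dilution, whereas a large PE increase beside flat PC would support it. PC should remain a secondary readout, and rescue should be decided by the mutant's gain in PE(O-39:7), with supplemented and untreated wild type as references.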